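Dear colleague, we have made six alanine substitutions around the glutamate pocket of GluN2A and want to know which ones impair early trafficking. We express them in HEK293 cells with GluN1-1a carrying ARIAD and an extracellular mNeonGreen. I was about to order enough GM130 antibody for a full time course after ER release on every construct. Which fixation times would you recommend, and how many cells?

Fix at 60 minutes, and spend the money on anti-mNeonGreen for surface staining. Expect GM130 colocalization to stay flat even for wild-type GluN1/GluN2A, although it reaches the plasma membrane within that hour. Extra time points are unlikely to separate normal from retained receptors.

Use one part GluN1 plasmid to two parts untagged GluN2A. The next day, treat half the coverslips for each construct with 1 µM ligand for the hour. Give them all seven minutes in 4% paraformaldehyde, stain with no permeabilization using a far-red secondary, and postfix.

Measure at least 50 whole cells per condition over independent transfections. Express background-corrected far-red signal relative to native green, set released wild type to one, and test logged values for variant and ligand effects. A moderate defect costs about a third of the signal, and a severe one around nine tenths or more.

Not every group sees the same Golgi behavior, so do run one small wild-type GM130 series, alongside GluN1/GluN3A, which should accumulate there by half an hour.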